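Dear Student,

Whatever is packed inside dense material tends to be undercounted, because reagents cannot get in or the contents cannot get out.

Protein clumped onto silica beads yields fewer identifications after a cool overnight digestion than after a short, hot one with heat-stable trypsin. Possibly the clumps stay closed to the enzyme. The peptides that do emerge look well digested, which hides the loss.

Likewise, a kidney stone holding few live microbes can culture negative after brief hand grinding, yet positive when beaten to a slurry. The organisms probably stay locked in the coarser pieces. Both methods seem to report only their reachable share, which brings me to your plan.

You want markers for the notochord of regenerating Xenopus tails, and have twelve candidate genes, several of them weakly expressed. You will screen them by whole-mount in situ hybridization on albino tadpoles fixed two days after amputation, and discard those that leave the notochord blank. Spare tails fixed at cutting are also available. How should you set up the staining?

Your screen rejects candidates on a negative from enclosed tissue, and such negatives may reflect only the enclosure. By two days, wound epithelium has sealed the notochord, leaving its RNA as sheltered as the microbes in a stone. Routine staining could cost you good markers, especially faint ones. You cannot pulverize the specimen, since you need its anatomy, so the opening must be gentler.

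Establish your conditions on two-day stumps, since success on the spare tails says nothing about sealed ones. Give 15 minutes of proteinase K, piloting from 10 µg/mL at room temperature and checking that the blastema holds together. Make every wash in PBS with 0.2% Tween last 10 minutes. Then allow about 24 hours in BM Purple with levamisole, less if sense controls darken, before you cross off any gene.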